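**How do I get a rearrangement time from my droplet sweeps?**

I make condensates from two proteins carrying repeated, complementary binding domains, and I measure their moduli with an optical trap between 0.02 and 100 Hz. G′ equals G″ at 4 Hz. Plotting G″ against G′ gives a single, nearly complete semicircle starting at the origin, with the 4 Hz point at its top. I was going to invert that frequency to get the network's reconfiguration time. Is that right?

Yes, provided you convert to angular frequency first. Your time is τ = 1/(2πf) = 1/(2π × 4 Hz), or about 40 ms. Inverting the value in hertz would make it about six times too long.

This shortcut goes wrong in condensates where rapid conformational motion supplies an appreciable share of the viscosity, upward of about a quarter of what the slow network supplies. Their curves may still cross just once, but the resulting time lies nearer the rapid motion. For those samples, you would fit two Maxwell components to both moduli and quote the slower time.

Your semicircle settles the matter. A lone Maxwell mode with plateau modulus Gₚ obeys (G′ − Gₚ/2)² + G″² = (Gₚ/2)², which is just the arc you describe, with the crossing at its summit. A distinct fast mode strong enough to matter would distort the arc, add another or lift its right-hand end.

Go ahead with the crossover, since extra fitting parameters would gain you nothing. Calculate the time for each replicate droplet and report the mean and its uncertainty.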